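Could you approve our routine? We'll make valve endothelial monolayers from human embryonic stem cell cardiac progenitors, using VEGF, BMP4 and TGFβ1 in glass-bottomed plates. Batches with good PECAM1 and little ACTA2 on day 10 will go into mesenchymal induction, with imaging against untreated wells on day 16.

You're relying on looks to certify durability, and cells can keep their looks while losing a more exacting property. Nerve branches in ageing mutant flies can even lengthen as their synapses decay.

Your untreated wells might likewise pass inspection and then deteriorate, understating induction. Their hiPSC counterparts can become mesenchymal unaided, probably because of BMP4 and TGFβ1. Reports vary on timing, and for embryonic lines this is only a suspicion.

Before starting, follow untreated cells to day 16 and check that PECAM1 and nuclear NFATC1 persist. Alongside, try specifying and maintaining cells in E6 with only 100 ng/mL VEGF, which suits hiPSC progenitors made with Wnt3a/BMP4 and then FGF2/BMP4. Measure your yield by flow cytometry, and adopt a recipe only if its controls last.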